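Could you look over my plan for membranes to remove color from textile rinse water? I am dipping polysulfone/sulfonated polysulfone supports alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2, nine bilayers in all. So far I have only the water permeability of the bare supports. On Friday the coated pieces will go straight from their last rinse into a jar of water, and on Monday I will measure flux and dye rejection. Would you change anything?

Rejection data describe your coating only if it stays attached, and never-dried coatings can peel off this support in water. After Friday's last rinse, dry the pieces at 60 °C for 10 minutes, and only then put them in the jar. Do not dry them completely, because a dehydrated support loses its permeability. With your nanosheet polycation, brief drying should cost only about a fifth of the flow. The evidence for better adhesion is visual, so soak an undried piece separately and compare them for floating brown film or bare patches.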